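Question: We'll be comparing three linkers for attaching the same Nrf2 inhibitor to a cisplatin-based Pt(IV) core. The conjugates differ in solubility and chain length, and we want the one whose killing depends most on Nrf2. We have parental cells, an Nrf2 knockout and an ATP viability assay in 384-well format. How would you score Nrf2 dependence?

Best answer: Any score built on that pair uses a mutant whose metabolism may bear on how much drug gets unmasked. Resistance in such a mutant blends two things, the absence of the target and a shortfall of active compound.

All three conjugates must be reduced, and Nrf2 helps maintain cellular reductants. A simple ratio of knockout to parental IC50 could favour whichever conjugate the knockout finds hardest to reduce, and you would discard a better linker. Experience varies from lab to lab, so treat this as something to rule out for each one.

Lost killing in the knockout doesn't by itself show action through Nrf2, even if those cells have high baseline stress and die readily with a positive control. Correcting the ratio for glutathione won't rescue it, because some Pt(IV) reduction in cells depends on protein cysteines instead.

Run matched dose curves for free cisplatin, free inhibitor and their mixture beside the conjugates. Since cisplatin needs no reducing, a knockout that succumbs to it while tolerating a conjugate raises doubts about delivery. Read viability at several times, as activation may merely be late. For each conjugate and genotype, take total cellular platinum as uptake, and DNA-bound platinum divided by that total as release. Use the IC50 ratio as your score only for conjugates where both values are comparable between lines.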